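When a control produces the same outcome as the treatment, the gap between them understates what the treatment does.

Consider an antiviral coating judged against uncoated steel. Over a long wet exposure, the metal alone can remove most of the recoverable virus, so a good coating shows little advantage. Testers expose this by including inert plastic, then retest under conditions where the steel is inactive.

Or consider the kinase inhibitor IPA-3 and its supposedly harmless relative, PIR3.5. In HL-60 leukaemia cells the relative is the better killer, and nobody knows why. In most other lines tested it is mild, so its fitness as a control depends on where it is used.

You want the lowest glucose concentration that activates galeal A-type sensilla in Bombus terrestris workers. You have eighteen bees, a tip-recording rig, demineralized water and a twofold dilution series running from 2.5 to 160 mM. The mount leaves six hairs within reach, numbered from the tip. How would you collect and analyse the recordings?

A threshold is a first departure from a blank, so ask what the blank does alone. Any response that it evokes raises the bar.

| Role | Coating | Leukaemia | Bee |
|---|---|---|---|
| Control | Steel | PIR3.5 | Water |
| Its own effect | Virus loss | Cell death | Spikes |
| Worst in | Long wet contact | HL-60 | Hairs 4–6 |
| Safer in | Brief drying | Validated lines | Hairs 1–3 |

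Using all six hairs therefore risks too high a threshold. Ignoring the blank risks one too low, because water spikes would pass for glucose detection.

Two further facts cannot be read from the table. Water spikes cannot be sorted from those of the main sugar neuron. They also fade as solute is added, disappearing above about 10 mM with nonstimulating sugars, and probably with glucose as well. Neither subtraction nor an additive position term can correct such a shifting background.

Record from hairs 1–3 in all eighteen bees. Give water and then the series, with at least three minutes between contacts, and count from 0.1 to 1.1 seconds. Fit concentration as a factor, with hairs nested within bees, and report the first step significantly above water after multiplicity correction, along with the one beneath it.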